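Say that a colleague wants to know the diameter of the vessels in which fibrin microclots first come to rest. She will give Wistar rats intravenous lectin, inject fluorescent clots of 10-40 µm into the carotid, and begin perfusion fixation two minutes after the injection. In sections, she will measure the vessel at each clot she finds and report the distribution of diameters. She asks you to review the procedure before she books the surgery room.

Most people would simply find the clots and measure the vessels around them, and here that is right. Trouble arises when rats are kept for a day or more, by which time such clots can be undetectable despite good delivery. Her brains will be fixed within minutes, and her question concerns only where clots first stop. Whatever makes them vanish by the next day has no bearing on that design, and she draws no conclusion about their later fate. She should book the room and measure the diameters as planned.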